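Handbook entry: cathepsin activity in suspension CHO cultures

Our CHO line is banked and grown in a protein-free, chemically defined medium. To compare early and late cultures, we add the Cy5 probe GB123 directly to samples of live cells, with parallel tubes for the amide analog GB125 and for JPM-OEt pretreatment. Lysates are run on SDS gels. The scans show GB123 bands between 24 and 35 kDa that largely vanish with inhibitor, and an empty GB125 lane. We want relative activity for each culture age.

Most people would take the empty control lane at face value and measure the GB123 bands, and here that is correct. Trouble arises when serum is present, because non-quenched Cy5 probes label albumin without their warhead. That leaves a strong, SDS-resistant band near 66 kDa in active and amide lanes, though only a weak one with a quenched probe. These cultures are protein-free, so there is no serum albumin to label.

1. Load equal protein and scan below saturation, so that intensities can be compared.
2. Confirm that the GB125 lane is empty, because this shows that labeling requires the warhead. No 66 kDa band is expected.
3. Confirm that JPM-OEt suppresses the GB123 bands, because this ties them to protease activity.
4. Subtract local background from each band, then divide the late value by the early value. Use samples from the same gel, since scans vary.
5. Report those ratios and continue with GB123. An albumin correction is unnecessary, and changing to a quenched probe could cost you the cathepsin B signal.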